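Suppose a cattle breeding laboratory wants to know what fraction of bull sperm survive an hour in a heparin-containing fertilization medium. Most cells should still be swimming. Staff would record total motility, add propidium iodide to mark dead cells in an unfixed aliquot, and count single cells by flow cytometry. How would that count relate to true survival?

With L live and D dead sperm, counted with probabilities a and b, measured viability is aL/(aL + bD). It reads low whenever a is smaller than b.

Clumping of live cells probably explains why highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin read 20–30 points below motility. Whether bulls are similarly undercounted is unsettled.

True viability cannot be below motility, so compare them. If viability falls clearly short, first try fixable viability dye, 2% paraformaldehyde, then dispersal with 1% Triton X and Accumax. Adopt this if the gap closes.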